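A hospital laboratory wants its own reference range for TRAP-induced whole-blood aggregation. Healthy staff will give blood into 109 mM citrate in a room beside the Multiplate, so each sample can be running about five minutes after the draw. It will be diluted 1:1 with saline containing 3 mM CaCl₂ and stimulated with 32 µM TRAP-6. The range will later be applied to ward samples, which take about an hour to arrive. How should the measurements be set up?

The volunteers' blood will be five minutes old, while the ward samples will be an hour old. Follow each diluent through time to see why that matters.

Citrate binds calcium, and from 30 minutes onward, adding calcium gives about 20 units more aggregation than plain saline. At five minutes, the plain saline response is already at its 30-minute level, but the calcium response is depressed:

Saline at 5 minutes ≈ saline at 30 minutes.

Calcium at 5 minutes ≈ 0.7 × calcium at 30 minutes.

That loss, whose cause is unsettled, turns calcium's 20-unit lead into a deficit of about 20 units. The planned range would therefore sit too low for the ward samples.

It follows that a range must match its samples in both timing and diluent. An unavoidable five-minute TRAP service would call for plain 154 mM NaCl and a separate range. Hirudin tubes with plain saline dip only about 10% early, but their values cannot stand in for citrate values.

Here, keep the calcium diluent and hold the volunteers' tubes for about an hour, within the 30 to 120 minute window.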